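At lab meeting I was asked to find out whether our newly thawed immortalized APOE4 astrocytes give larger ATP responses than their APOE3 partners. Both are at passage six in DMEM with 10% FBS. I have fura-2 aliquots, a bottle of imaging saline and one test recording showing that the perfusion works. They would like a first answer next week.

The serum has to stay on these cells. Plain saline would push APOE3 peaks up to APOE4 size in 2-5 minutes, turning a difference of around 2.5-fold into a false negative. I'll supplement the saline with 10% FBS and use it for washing, the 20-30 minute rest after loading, recording and delivering 100 µM ATP. Because this rests on a single pair of lines, I'll check ours on separate coverslips, with five minutes out of serum, and on others given five minutes back in. Only APOE3 should rise and recover.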